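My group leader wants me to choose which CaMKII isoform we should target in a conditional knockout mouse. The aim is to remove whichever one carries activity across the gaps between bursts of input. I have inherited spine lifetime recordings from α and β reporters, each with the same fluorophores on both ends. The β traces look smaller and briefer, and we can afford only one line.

A quick vote for α could mistake a damaged reporter for a short-lived kinase. If the tags keep β subunits apart, they lose the neighbour-to-neighbour phosphorylation that bridges those gaps. Lysate evidence makes this plausible, though it is unproven in spines. Before we order mice, I want both reporters sized by gel filtration with fluorescence detection, beside singly tagged versions. Excess uncleaved protein eluting late would mean adding untagged subunits, confirming assembly and recording again. If β then catches up with α, these traces give me no basis for choosing.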